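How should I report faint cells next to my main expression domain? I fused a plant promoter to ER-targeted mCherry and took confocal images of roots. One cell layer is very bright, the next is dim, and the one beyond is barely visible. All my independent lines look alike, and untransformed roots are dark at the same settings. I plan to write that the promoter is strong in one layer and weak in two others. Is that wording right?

**Best answer:** Counting every red cell could give your promoter two layers in which it is silent. An ER-targeted construct can also yield free mCherry, possibly through an internal start codon or incomplete targeting. At about 27 kDa, this protein passes through plasmodesmata and forms a fading halo. Your lines share the construct, so they would share the halo, and untransformed roots test only autofluorescence.

Take thin, high-magnification sections through the dim cells' nuclei, with the exposure set for those cells. Then score each layer.

- A network and a ring around a dark nucleus indicate ER signal. Count this as expression, allowing for protein inherited through division.
- A filled nucleus and cytoplasm, fading with distance from the bright layer, point to movement. Report probable mobile protein, with weak expression not excluded.
- Haze that ignores cell outlines suggests optical spillover.

Confirm the boundary with ER-targeted CFP under the same promoter at comparable sensitivity, or with RNA in situ hybridization. The mobile fraction has not been quantified, so no brightness cutoff can replace these checks.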